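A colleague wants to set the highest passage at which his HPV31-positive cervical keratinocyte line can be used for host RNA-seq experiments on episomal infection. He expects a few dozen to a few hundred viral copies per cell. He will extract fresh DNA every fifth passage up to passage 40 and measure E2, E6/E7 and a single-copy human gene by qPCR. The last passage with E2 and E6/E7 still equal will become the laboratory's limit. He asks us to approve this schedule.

The schedule is fine, but the assay could set the limit too late. Cells whose virus has broken in E1 or L2 could take over the culture while E2 and E6/E7 remain equal, and their expression profile would be attributed to episomes. In cervical brushings, the E2 ratio fails to detect around a quarter of integrations, mostly through breaks elsewhere.

The essential change is to cover E1, E2, E4/E5, L2 and L1 with HPV31-specific amplicons of 1–2 kb, leaving no gaps. Use hydrolysis probes and one standard curve per target, and express each region relative to E6/E7. A passage fails if any ratio is reproducibly below 0.9.

Before applying that rule, run roughly ten replicates of intact HPV31 plasmid in human DNA and a known HPV31 integrant. SiHa carries HPV16 and will not serve for these primers. Should the intact controls dip below 0.9, improve the reactions or move the cutoff.

In brushings, such a panel misses fewer than one integration in ten, but that figure is only a rough guide for cultured HPV31 cells. Compare it with junction sequencing on early and late cultures, including ones with normal E2 ratios and any with drops in other regions. One empty ligation-mediated PCR should not overturn a positive ratio. Repeat the search and change the restriction enzyme, for example from TaqI and Sau3AI to Csp6I.

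Keep the human gene, and calculate load as twice E6/E7 divided by its count. About a tenth of viral copies must be disrupted to cross the cutoff, so at the expected loads an integrant can go unseen. Flag negative passages above roughly 40 copies per cell. Until the other regions are measured, record normal results only as showing no E2 disruption.

We approve the plan with these changes. Set the limit at the last sampled passage before any region drops, provided junction sequencing of that passage is also negative, and take the RNA-seq cultures from within it.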